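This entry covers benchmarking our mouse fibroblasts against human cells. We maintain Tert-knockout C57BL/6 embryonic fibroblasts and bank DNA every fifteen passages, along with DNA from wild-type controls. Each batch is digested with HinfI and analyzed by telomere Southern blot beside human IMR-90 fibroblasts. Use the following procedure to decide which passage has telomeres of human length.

1. Never choose by matching smears. Mouse fragments include roughly 10 kb of subtelomere, far more than human fragments, so matching smears hide shorter mouse repeats.
2. Load the mouse series equally on one gel, quantifying after digestion, so that signal tracks repeat content.
3. Regress mean fragment length on total lane signal and check linearity. The intercept estimates the subtelomere, because zero signal means zero repeats.
4. Subtract the intercept from each mouse mean, and correct IMR-90 with its own offset. Choose the passage from these values, since both now describe repeats.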